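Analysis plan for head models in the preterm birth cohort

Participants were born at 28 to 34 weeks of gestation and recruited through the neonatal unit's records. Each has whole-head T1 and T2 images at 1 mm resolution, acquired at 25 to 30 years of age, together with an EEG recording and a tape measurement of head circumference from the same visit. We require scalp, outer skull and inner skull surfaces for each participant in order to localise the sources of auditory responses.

The choice of input images needs particular care when the outer scalp is extracted from scans of newborns. There, adding T2 to FSL Betsurf can worsen the fit, possibly because the scalp is poorly defined on that contrast, and T1 thresholding is the better starting point. Our participants were born preterm but imaged as adults. They have the mature skull and scalp for which Betsurf was designed, and T2 helps distinguish dark bone from bright cerebrospinal fluid. We will therefore use the standard procedure with both images.

1. We will inspect every scan and exclude those with cropped scalp or motion that distorts the outline, since a fit cannot recover an edge that was not recorded.
2. We will register each T2 rigidly to its T1 and check the overlay, because misalignment would give conflicting boundary positions.
3. We will run BET on the T1 to obtain a brain mesh, and calculate the transformation to standard space.
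4. We will supply both images, the mesh and the transformation to Betsurf, and save the inner skull, outer skull and scalp surfaces.
5. We will view all three surfaces over the images in axial, coronal and sagittal planes. They must be closed and nested without crossing. The sinuses and skull base will receive extra attention because air and bone both appear dark.
6. We will correct or exclude failed fits before examining any EEG results, and record each decision.
7. We will measure model circumference at the level used for the tape, reporting both the correlation and the mean difference, since a strong correlation can conceal a constant bias.
8. We will align electrode positions to the accepted scalp and construct a three-layer boundary element model.

The report will state software versions, settings and the number of exclusions at each stage.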